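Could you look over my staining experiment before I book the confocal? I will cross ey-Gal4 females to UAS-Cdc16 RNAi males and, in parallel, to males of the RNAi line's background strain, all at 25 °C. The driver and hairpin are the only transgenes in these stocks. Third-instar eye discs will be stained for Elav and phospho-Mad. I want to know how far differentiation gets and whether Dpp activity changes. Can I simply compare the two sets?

Yes, compare them directly. Extra groups are needed when a pathway reporter is in the animals, because dpp-lacZ worsens this eye disc knockdown from poor furrow progression to no furrow while leaving controls able to form one. Your readouts are both antibody stains, and neither cross introduces a reporter or anything inherited with one.

1. Collect larvae at the same stage from both crosses, and fix and stain them in parallel.
2. Image the two genotypes with identical settings, avoiding saturation in the phospho-Mad channel.
3. Look for a furrow and Elav-positive photoreceptors at the posterior midline. Their presence tells you that differentiation began.
4. Divide the Elav-positive area by the area of the eye field to measure how far it got.
5. Measure phospho-Mad intensity and area in those discs, and compare genotypes.

Expect a furrow that starts but makes poor headway, with no detectable loss of Dpp activity. Set up the two crosses as you have described them and book the microscope.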